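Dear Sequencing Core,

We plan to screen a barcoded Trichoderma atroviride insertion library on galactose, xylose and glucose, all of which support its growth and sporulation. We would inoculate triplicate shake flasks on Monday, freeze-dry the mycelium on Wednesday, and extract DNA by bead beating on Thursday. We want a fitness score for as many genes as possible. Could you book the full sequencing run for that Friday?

Dear colleagues,

The date depends on your harvest, which at present comes from material that grows in continuous pieces. Shaking can move such pieces around, but it cannot redistribute their contents, so random early advantages may persist and swell until they obscure inherited differences.

Your pieces are networks of fused hyphae, and their barcode content probably owes much to the fortunes of individual germlings. The explanation is unproven, but you should anticipate replicate correlations of roughly 0.1 from these flasks. Friday's run might recover familiar sugar pathway genes and look successful while most other scores were noise.

We suggest scheduling around growth on agar and collection of newly formed conidia, for which the limited evidence supports a correlation of about 0.6. First allow time to revive the pool on rich agar with amino acids, nucleobases and vitamins. Keep some of the fresh conidia for your starting reference, and spread the rest on minimal agar with each sugar at 1%. Allow about 84 hours at 28 °C, so that plates inoculated on Monday evening are ready on Friday morning. Mix each replicate's conidia before extraction, and treat glucose as the matched control that removes general sporulation defects from your hit list.

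Please book a small run for the following week, and reserve the full one once the plates show both agreement between replicates and depletion of known pathway mutants.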